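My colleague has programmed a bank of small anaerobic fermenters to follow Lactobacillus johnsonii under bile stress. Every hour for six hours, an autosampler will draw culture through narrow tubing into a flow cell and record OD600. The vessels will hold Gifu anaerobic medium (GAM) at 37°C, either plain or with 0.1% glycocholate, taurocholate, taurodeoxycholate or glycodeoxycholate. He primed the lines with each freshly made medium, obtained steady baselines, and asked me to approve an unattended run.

Each number from this instrument comes from a small portion of culture that has travelled down a tube. It describes the vessel only while the contents flow and mix freely. GAM cultures containing 0.1% glycodeoxycholate (GDCA) can solidify over the course of incubation, and priming with fresh medium would not reveal that. The pump might then deliver lumps, separated liquid or bubbles while the software continues to log values. Baseline correction cannot recover the true density from such samples.

I would approve the run after these changes.

First, load the GDCA vessel at 0.05%, a level at which six hours of sampling is workable. Leave the other three salts at 0.1%. That includes taurodeoxycholate, which can be sampled at this dose even though it is built on the same bile acid as GDCA.

Second, do an attended run of the full length, with sterile and inoculated versions of each medium. Every hour, inspect the vessels, pipette some of the contents into a tube and tilt it. The effect is poorly documented, and neither its timing nor the influence of stirring is known. Thickening without cells implicates the medium itself. Thickening only with cells suggests acidification or bile salt hydrolysis. Discard the affected readings, lower that concentration and try again.

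Third, have the software report 100 × treated OD600 / bile-free OD600 at each hour, after subtracting each medium's own blank. Label the output as relative turbidity, and use colony counts from freely flowing cultures to test for death.

Finally, match any extra runs to his purpose. Comparing the potency of the salts calls for all four at about 1 mM. Testing GDCA at 0.1% and higher belongs on MRS agar, where he can read a minimum inhibitory concentration across roughly 0.1–0.75% after five anaerobic days.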